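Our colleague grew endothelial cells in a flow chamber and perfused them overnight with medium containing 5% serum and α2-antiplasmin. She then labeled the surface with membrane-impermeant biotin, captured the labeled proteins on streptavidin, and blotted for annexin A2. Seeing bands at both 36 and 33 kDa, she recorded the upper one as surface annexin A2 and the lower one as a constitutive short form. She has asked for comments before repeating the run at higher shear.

The short form may well be made during perfusion. Surviving α2-antiplasmin does not exclude proteolysis, because a chymotrypsin-like activity, likely from serum, can be its chief source. Swapping to chymostatin would still let plasmin create a nearly matching band. She should perfuse with both from the beginning, using 30 µM fresh chymostatin and 0.66 µM α2-antiplasmin, alongside chambers given each singly or neither. The pairing is unproven under flow, so she should confirm with a C-terminal antibody that fragments nearly vanish. Until then, her upper band probably undercounts surface protein.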